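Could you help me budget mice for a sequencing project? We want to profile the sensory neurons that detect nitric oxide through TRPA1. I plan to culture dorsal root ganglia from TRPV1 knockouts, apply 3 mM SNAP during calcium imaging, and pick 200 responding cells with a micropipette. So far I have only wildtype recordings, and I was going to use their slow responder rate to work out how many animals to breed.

Borrowing the wildtype rate assumes TRPA1 works normally without TRPV1. Yet deletion can nearly abolish slow SNAP responses while mustard oil still works. At roughly 1%, you would screen 200/0.01 = 20,000 neurons and pick mostly background.

Evidence is thin, labs differ, and many lidocaine and hemin responses survive deletion, so pilot before breeding. Measure SNAP amplitudes and counts in wildtypes and knockouts, and test whether sensitizing with forskolin plus m-3M3FBS restores responses. Also try wildtype cells under 1 µM BCTC. Acute TRPV1 blockade largely spares slow responders, making this the likelier source.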